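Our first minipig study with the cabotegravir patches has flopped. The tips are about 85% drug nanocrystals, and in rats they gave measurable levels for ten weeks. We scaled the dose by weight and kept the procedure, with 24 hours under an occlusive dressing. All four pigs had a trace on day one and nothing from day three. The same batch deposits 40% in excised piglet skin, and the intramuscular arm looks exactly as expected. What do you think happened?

I think the patches came off before the tips could form a depot. The intramuscular arm largely clears the drug, assay and pig clearance.

1. Short wear is likeliest. Tips that are mostly poorly soluble drug can take days to dissolve in live minipigs, probably because they get less water than in thin rat skin or soaked piglet skin. Any still attached come out with the baseplate. If longer wear fails, add a fast dissolving layer behind them or reduce the loading.

2. Shallow insertion can look the same. Drug left on the surface or in the epidermis is wiped off or shed. Use a spring applicator on thin skin behind the ear, and longer needles if necessary.

3. The patches may have lifted as the pigs moved and rubbed. Use foam, an elastic wrap and a jacket.

4. A small depot may be releasing below your quantification limit. Scale the intramuscular curve to a plausible deposited dose, and reassay more sensitively if it is close.

Start by inspecting and assaying the used patches and dressings, if you kept them. Bent or crushed tips suggest failed insertion, while intact ones suggest short wear or lifting. Site biopsies showing substantial dermal drug would point to slow release instead.

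Before repeating the PK, measure depth in fresh skin from minipigs of the same age, then compare 24, 48 and 72 hours of wear in one or two live animals. Biopsy at removal, tape stripping first so surface drug doesn't count. Choose the shortest tolerated wear at which tips are gone and residual drug levels off, and confirm that plasma levels persist afterwards.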